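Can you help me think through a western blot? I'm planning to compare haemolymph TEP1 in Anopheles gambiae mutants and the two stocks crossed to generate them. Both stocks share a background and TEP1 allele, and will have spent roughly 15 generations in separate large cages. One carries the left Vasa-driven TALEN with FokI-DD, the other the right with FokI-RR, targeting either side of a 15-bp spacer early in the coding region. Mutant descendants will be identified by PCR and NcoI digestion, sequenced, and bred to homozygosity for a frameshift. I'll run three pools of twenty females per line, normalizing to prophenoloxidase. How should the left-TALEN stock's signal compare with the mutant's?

If I picture this blot misleading me despite good loading controls and a sequenced mutant, the unchecked step is the parental stock. Vasa drives the left TALEN in the germline every generation, so if it could cut alone, TEP1 mutations might accumulate unnoticed and weaken my positive control.

How likely is that? FokI has to dimerize to cut, and DD and RR are obligate heterodimer variants whose like-charged interfaces disfavour self-pairing. The target also offers just one left-TALEN site, with no matching site across the spacer to position a second copy. The partner is in another cage. To halve the pooled signal, I would need roughly half the alleles to be null, requiring about 4–5% to be inactivated per generation over 15 generations. That is the activity of a working nuclease pair, far beyond what I'd expect from a lone DD subunit. Large cages also limit drift, and pools of twenty would dilute any rare mutant.

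I also wonder whether the mutant could still make protein by restarting translation after the early frameshift. Such a product would lack the N-terminal signal peptide, so it should not be secreted into the haemolymph in appreciable amounts.

I therefore expect the left-TALEN stock to show normal TEP1, comparable to the right-TALEN stock after normalization to prophenoloxidase. Depending on the antibody, that means the full-length band at roughly 150–165 kDa and a cleaved fragment near 80 kDa. Both should be absent from the homozygous mutant, and the left-TALEN stock is a sound positive control.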